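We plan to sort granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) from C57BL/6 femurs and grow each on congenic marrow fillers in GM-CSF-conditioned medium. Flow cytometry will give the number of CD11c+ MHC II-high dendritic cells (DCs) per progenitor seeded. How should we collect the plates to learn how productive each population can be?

A harvest counts only the DCs present that day, so it samples one point on a curve. In this system, the starting progenitor sets the curve: MDP-derived DCs peak within a week, and GMP-derived DCs peak after the second week. A shared day 7 harvest therefore divides a near-peak count by a premature one, making productive GMPs look poor. It follows that each needs its own date. Day 21 works for GMPs, although their exact peak day isn't established. Collect MDPs around day 7, and feed GMPs for three weeks, replacing half the medium every three to four days.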